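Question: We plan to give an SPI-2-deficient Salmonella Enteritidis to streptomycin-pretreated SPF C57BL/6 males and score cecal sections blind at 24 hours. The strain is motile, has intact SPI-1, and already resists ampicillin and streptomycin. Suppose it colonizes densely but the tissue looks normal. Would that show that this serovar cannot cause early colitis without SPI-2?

Best answer: That inference assigns a missing response to the microbe after testing it in only one antibiotic-shaped community. Different drugs spare different residents, which can change disease without preventing colonization.

In Typhimurium, SPI-2 mutants can be abundant yet barely inflame streptomycin-treated mice at one day. Ampicillin pretreatment yields about a hundredfold more fecal lipocalin-2, by an unknown mechanism. I can only suspect the same of Enteritidis, but if it holds, you would be calling SPI-2 essential when the need for it depends on the pretreatment.

Add a group given 20 mg ampicillin by gavage 24 hours before infection, and compare counts, lipocalin-2 and histology at your endpoint. Colitis in that group would refute your claim. If both groups stay quiet, show that the SPI-2-intact parent inflames identically prepared mice before crediting the mutation.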